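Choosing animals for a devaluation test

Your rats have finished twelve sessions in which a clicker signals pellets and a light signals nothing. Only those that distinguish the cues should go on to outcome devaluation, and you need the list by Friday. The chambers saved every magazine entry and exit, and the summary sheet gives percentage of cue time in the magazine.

Check before excluding: A cutoff on time can discard good learners. Identically trained rats may show learning by waiting, visiting repeatedly or arriving sooner, so you would partly be selecting for waiting. A ratio of times has the same weakness.

Remedy:

1. Extract each trial's entries, percentage time and cue duration minus first-entry latency. Give inactive trials zeros, and apply one latency rule whenever a rat is already inside.
2. Pool both cues and all sessions within each rat, then z-score each measure.
3. Run principal component analysis on each rat separately, without cue labels. Orient the first component (PC1) toward stronger approach.
4. Plot and report mean PC1 and all three raw measures by cue and session.
5. Exclude a rat as a nonlearner only if none of these separates the cues.

Caution: Support comes from one laboratory, and false-positive rates are untested. Confirm that separation persists across sessions and that PC1 follows the rat's clearest raw measure, since it can also pick up session drift.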